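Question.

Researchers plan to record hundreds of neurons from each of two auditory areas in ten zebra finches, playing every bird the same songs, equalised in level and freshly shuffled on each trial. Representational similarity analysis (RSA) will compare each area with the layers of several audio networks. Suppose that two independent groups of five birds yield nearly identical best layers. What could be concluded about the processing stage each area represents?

Model answer. Adaptation to playback order is a natural concern, but reshuffling keeps it from consistently favouring particular songs. The more important feature is that the groups are independent in their animals and identical in their analysis. Replication measures only the uncertainty from what was changed, so a shared methodological choice can sway the answer unnoticed.

Membrane fusion assays illustrate this. Replicates agree, yet moving the fluorescent probes to the other vesicle population can greatly alter the signal, possibly because dye moves without fusion.

The equivalent of probe placement is the choice of RSA. It uses every unit without reweighting, so a layer suffers for features the bird lacks, which regression could ignore. In human auditory cortex, the two metrics give reproducible but substantially different assignments. This is grounds for suspicion in finches, where declaring an exact stage could overstate the evidence.

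The result would establish only that the RSA assignments are reproducible. The researchers should also fit cross-validated ridge models to each neuron and take each area's median best layer. They should then correlate relative depths between metrics, and between bird groups within each metric. High reliability with much lower agreement between metrics would indicate metric dependence. Only conclusions common to both should stand, which might mean simply that one area matches later layers than the other.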